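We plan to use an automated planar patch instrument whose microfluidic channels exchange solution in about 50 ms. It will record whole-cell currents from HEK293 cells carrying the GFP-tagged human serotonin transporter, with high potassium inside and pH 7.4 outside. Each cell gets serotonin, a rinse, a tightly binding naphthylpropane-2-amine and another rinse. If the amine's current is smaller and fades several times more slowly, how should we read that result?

Start with what keeps a transport current flowing. In a simplified description, current is proportional to the fraction B of transporters working through a substrate-driven cycle. They finish at rate k, while the available fraction F starts new cycles:

dB/dt = −kB + a·c(t)·F

Here a is the association rate constant and c(t) is the substrate concentration at the transporter.

Reading a rinse as release assumes that c drops to zero, leaving B = B₀exp(−kt). But the instrument controls only the incoming solution. Any amine still reaching the transporter keeps the second term alive. A small k and continued rebinding both prolong the current, so buffer alone cannot distinguish them.

A saturating blocker captures transporters as they become available. F then approaches zero, and the second term vanishes wherever the leftover amine comes from. That gives the procedure.

1. Check the curve, since these amines can give small currents and bell-shaped curves at pH 7.4, and results differ between labs. Apply each substrate at a nearly saturating concentration and tenfold more.
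2. If you see a downturn or washout rebound, try external pH 5.5, with 10 mM MES replacing 10 mM HEPES and the internal solution at pH 7.2. Run serotonin at both pH values, and keep acid only if it helps and preserves that response. Acid restores saturation, but rebinding can persist.
3. Keeping high internal potassium, program a direct change from about 1.5 µM amine into 100 µM cocaine at pH 5.5, complete within 100 ms. Disable any intervening rinse. This step decides the interpretation.
4. Do the same with serotonin, and fit I(t) = A·exp(−kt) + C.
5. Repeat with 15 µM amine, where decay can remain somewhat slower.

If the tail survives, lower the concentration, use acid if you haven't, and verify the blocker's speed before inferring a slow step. If decay now matches serotonin's, attribute the tail to rebinding and report the rate, with its ionic conditions, as only a lower limit on the off-rate from the inward-facing state.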